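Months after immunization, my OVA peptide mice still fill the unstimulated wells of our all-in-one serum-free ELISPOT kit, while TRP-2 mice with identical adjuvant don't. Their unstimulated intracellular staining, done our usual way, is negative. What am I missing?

The kit medium is probably stimulating your cells. Serum-free doesn't mean protein-free, and cells primed with OVA helper peptide can respond to such a medium while other groups stay quiet. Cross-reactivity is suspected, but the ingredient is unknown and needn't be ovalbumin. Your usual staining protocol would avoid that exposure. I'd check as follows.

1. Test the same cells in kit medium and base RPMI with your usual supplements but no serum, albumin or serum substitute, for up to 24 hours. Include TRP-2 mice and wells with no, irrelevant and matching peptide. If background collapses and recall survives, use RPMI for all groups. If both collapse, check viability and a positive control. If background persists, try a plate you coat and block yourself.

2. Ask the manufacturer specifically about albumin, egg-derived materials and added costimulants in the medium, blocker or plate stabilizer.

3. Exclude stray OVA peptide by using fresh reagents and setting up negative wells first, on a separate plate. The class I peptide works at picomolar concentrations, so tiny carryover matters.

4. If spots persist everywhere, consider a lingering antigen depot, particularly with an oil adjuvant. Short intracellular staining can miss rare secreting cells that ELISPOT detects. Inspect the injection sites and try purified T cells with naive antigen-presenting cells.

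If you can get OT-I or OT-II cells matching your peptide, previously activated and rested ones make a sensitive test for hidden OVA, though they may miss a cross-reactive ingredient. Until this is settled, don't trust background subtraction, because you may be subtracting the memory response itself.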